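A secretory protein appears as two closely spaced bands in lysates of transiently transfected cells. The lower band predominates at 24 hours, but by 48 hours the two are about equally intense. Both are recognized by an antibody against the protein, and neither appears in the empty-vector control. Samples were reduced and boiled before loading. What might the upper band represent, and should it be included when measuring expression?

The upper band is most likely precursor with an uncleaved signal peptide, which adds about 2 to 3 kDa and builds up as rising expression saturates ER entry or processing. A differently glycosylated form is the next candidate, followed by an uncleaved proform if the protein has a propeptide.

To distinguish them:

- Digest the lysate with PNGase F. If the bands merge, the difference is N-glycosylation. An upper band that stays put fits an untranslocated precursor, although O-glycosylation remains possible.
- Run conditioned medium alongside, also with and without PNGase F. A signal peptide-bearing precursor should stay in the cells, whereas a mature glycoform should be secreted.
- Transfect a quarter as much DNA. An overload product should fall disproportionately.

Include both bands when reporting total cellular expression, since the empty-vector control supports both being your protein. Quantify them separately on an unsaturated exposure and report the sum and the upper band's share. Don't count the upper band as mature protein until you've identified it, and measure the medium if secreted yield is what matters.

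For cleaner comparisons, harvest at 24 hours or use less DNA.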